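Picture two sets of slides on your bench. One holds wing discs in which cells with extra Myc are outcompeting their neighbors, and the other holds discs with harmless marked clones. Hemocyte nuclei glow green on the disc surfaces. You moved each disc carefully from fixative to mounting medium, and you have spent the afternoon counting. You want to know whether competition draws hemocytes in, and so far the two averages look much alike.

The natural approach is to preserve every cell, but that also preserves all the passengers that stick to any disc. Their numbers vary enough to drown out recruitment. Recruited cells seem to flatten and hang on, so washing lets you tell them apart. You may object that controls will lose more cells. They will, and that is exactly your signal.

So treat washing as a dose. Fix for 30 minutes in 4% paraformaldehyde at room temperature. Give controls and known recruiting discs zero through five 10-minute washes in PBS with 0.1% Tween-20, rotating gently, and plot the counts. Find where controls settle to a few cells while recruiting discs keep clearly more, usually around three or four washes. Be rough, and you will empty both groups.

Now lock that protocol, run new samples, and report wash-resistant hemocytes per disc with the wash conditions. Look for larger nuclear areas as separate evidence of flattening. Laboratories do not all agree on this pattern, so see it in your own curve before relying on it.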